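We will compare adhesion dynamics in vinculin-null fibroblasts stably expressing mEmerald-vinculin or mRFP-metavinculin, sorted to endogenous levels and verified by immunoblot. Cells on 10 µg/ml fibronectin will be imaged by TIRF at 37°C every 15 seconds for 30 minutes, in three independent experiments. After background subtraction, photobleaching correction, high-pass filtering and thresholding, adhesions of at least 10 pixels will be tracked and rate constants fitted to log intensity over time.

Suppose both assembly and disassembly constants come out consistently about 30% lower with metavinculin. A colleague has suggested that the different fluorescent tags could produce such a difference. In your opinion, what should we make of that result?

I first ask what the fit responds to, and that is the fractional change in intensity over time. A dimmer tag, or a fixed fraction of immature mRFP, multiplies the signal by a constant and leaves the log slope unchanged.

Could bleaching do it? Any left uncorrected would make assembly look slower but disassembly faster. Overcorrection would do the reverse, so neither lowers both constants.

Residual background could flatten both slopes in the dimmer channel, but for a 30% drop it would need to be roughly 40% of the true adhesion signal. That seems unlikely after subtraction and high-pass filtering in TIRF. Thresholding could also miss faint adhesions, though it would have to exclude a substantial, distinctly faster population. As for the tags altering the proteins, both are essentially monomeric and similar in size, and expression is matched.

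If the isoforms behaved identically, I would therefore expect similar constants, or small shifts in opposite directions. I'd read your result as metavinculin-containing adhesions really assembling and disassembling about 30% more slowly, consistent with more stable adhesions. A tag swap would be reasonable confirmation, but I would expect the difference to follow the isoform.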